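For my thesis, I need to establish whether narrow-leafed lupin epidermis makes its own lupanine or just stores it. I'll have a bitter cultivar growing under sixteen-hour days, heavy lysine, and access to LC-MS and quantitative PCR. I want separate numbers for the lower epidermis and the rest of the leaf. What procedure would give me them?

With a mobile product, it is tempting to cut off the possible supplier and see what the recipient makes alone. But severing that connection disturbs much besides transport, so a failure in isolation doesn't prove dependence on imports.

Your tissue is a bad candidate for that test. Six hours in medium leaves it with hardly any alkaloid, and whether the cells die, metabolize it or export it is unresolved. You could end up calling a producer a mere store.

Do the peeling last. Supply whole detached leaves from four- to six-week-old plants with 5 mM heavy lysine through the petiole, alongside unlabeled controls. At 0, 6, 10, 18 and 24 hours, peel at least three and put the fractions directly into liquid nitrogen.

Plot labeled lupanine per unit mass and percent labeling, which is 100 × labeled / (labeled + unlabeled). A producer should tend to lead on both, though a large existing pool lowers the percentage. The case is stronger if it holds no more labeled lysine than the remainder. To address fast import, run quantitative PCR for lysine decarboxylase and copper amine oxidase on fresh peels and remainders.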